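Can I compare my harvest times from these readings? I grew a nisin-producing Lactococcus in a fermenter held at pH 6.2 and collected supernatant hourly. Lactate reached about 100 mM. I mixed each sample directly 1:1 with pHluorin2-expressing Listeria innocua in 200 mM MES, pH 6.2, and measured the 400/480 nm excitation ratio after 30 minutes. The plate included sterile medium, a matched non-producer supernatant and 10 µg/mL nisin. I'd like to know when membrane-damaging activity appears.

Best answer: The pHluorin2 ratio tracks cytoplasmic pH as long as the protein retains its two excitation peaks. Those can disappear when lactate-rich supernatant at about pH 4–4.5 is added, even with strong MES present. Such samples need neutralizing and a 440 nm reading to confirm the trough before their ratios mean anything.

Your fermenter held the culture at 6.2, so your samples were already at assay pH. Lactate at your concentration kills Listeria innocua in combination with acid, but should not affect its viability over half an hour near pH 6. You have nothing to adjust and can use the readings you have.

With R = F400/F480, calculate percent intact = 100 × (R − Rmedium's permeabilized reference)/(Rmedium − Rmedium's permeabilized reference), where that reference is your nisin control. Plot the result against harvest time, alongside the non-producer. A value of 50% or less is a workable definition of activity. With nisin, intermediate values represent a mixture of intact and fully permeabilized cells. An early negative means only that activity was undetectable with this sensor at this dose.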